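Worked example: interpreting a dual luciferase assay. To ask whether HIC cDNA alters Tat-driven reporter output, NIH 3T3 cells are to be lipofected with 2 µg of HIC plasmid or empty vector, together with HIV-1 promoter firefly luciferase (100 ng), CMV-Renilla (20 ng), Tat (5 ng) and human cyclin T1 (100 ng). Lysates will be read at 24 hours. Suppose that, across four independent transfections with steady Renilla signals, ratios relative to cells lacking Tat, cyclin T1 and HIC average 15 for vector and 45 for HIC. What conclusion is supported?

Let's start with the numbers. Both are expressed against the same baseline, so we can divide them. Tat and cyclin T1 with empty vector give 15 times baseline, and adding HIC gives 45, which is a further threefold increase. The 15-fold response also makes sense, because mouse cyclin T1 supports Tat poorly and we have supplied the human protein. Renilla is steady, so we aren't looking at a shrinking denominator or a broad change in transfection efficiency.

Could HIC be stabilising firefly mRNA or protein? Renilla can't fully exclude that, since the two reporters have unrelated sequences. But we would need HIC to triple firefly accumulation while leaving Renilla untouched, and nothing here suggests such selectivity. HIC is known to interact with cyclin T1 and Tat, which gives us a much more direct route to this promoter. Stabilisation is therefore an unlikely explanation, and the question we asked concerns reporter output in any case.

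We should also ask whether the increase is specific to Tat. Our baseline lacks Tat, cyclin T1 and HIC together, so we haven't seen what HIC does without Tat. If it tripled basal promoter activity too, we could get the same 45. That limits what we can say about mechanism, but it leaves the comparison with vector intact.

So we conclude that the HIC cDNA construct increases normalised HIV-1 promoter reporter output about threefold in NIH 3T3 cells supplied with Tat and human cyclin T1. We attribute this to the construct, since we haven't separated its RNA from its protein product. To go on to claim specific enhancement of Tat transactivation, we would compare HIC and vector with and without Tat, keeping cyclin T1 constant.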